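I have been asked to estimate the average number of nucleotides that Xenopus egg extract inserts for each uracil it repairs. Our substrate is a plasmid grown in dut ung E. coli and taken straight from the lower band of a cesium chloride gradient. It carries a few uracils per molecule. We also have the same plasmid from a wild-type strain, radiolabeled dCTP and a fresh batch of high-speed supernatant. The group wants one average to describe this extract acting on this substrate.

Before I start, could the substrate be hiding long patches? That happens when a lesion oligonucleotide is ligated into a plasmid in vitro. The resulting circle is relaxed, and egg extract may then make almost nothing longer than two nucleotides. Such a preparation needs a gyrase-treated partner.

Ours, however, was closed inside bacteria and purified intact. It is already negatively supercoiled, and nobody has opened and resealed it. Gyrase treatment would correct nothing, so I will run the ordinary incorporation assay.

1. I will check both stocks on a dye-free agarose gel, as usual, because nicks acquired in storage would contribute unwanted synthesis.
2. I will count uracils by treating a sample with uracil-DNA glycosylase and AP endonuclease. If f is the fraction of initially closed circles that stay closed, the mean number per plasmid is −ln(f). A heavily substituted stock will need an alkaline gel instead.
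3. I will incubate equal amounts of the two plasmids with extract and labeled dCTP, sampling until incorporation levels off. Repeating the uracil count on recovered DNA will tell me how many lesions were removed.
4. I will measure the extract's own dCTP pool and include it in the specific activity. Otherwise, dilution of the label would make the patches look too short.
5. I will purify the DNA, normalize for recovery and subtract the counts in the wild-type control. Dividing by the specific activity gives moles of dCMP incorporated.
6. I will divide that amount by moles of uracil removed. Since uracil here replaces thymine, dCMP reports only the neighboring positions. The mean patch is therefore roughly 1 + (dCMP per repair ÷ cytosine fraction of the DNA).

I will report the result as an average over many sequence contexts on initially supercoiled plasmid, together with the extract concentration. That is the number the group asked for.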